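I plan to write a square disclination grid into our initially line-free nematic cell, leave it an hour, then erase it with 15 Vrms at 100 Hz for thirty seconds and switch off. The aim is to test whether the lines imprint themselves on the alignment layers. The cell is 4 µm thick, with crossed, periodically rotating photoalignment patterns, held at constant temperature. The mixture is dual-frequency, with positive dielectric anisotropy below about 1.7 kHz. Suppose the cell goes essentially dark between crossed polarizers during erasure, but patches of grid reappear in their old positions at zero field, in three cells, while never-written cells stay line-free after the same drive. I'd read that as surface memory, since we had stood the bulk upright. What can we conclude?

What does a dark cell actually tell me? It says that the light meets little retardation, averaged over the microscope's resolution. At 100 Hz I am well below the crossover, and 15 V across 4 µm should stand most of the director upright. Dielectric heating should be negligible at that frequency, so I accept that the drive works as intended.

But does upright mean line-free? If the threshold is around 2 V, the field coherence length is roughly 0.2 µm. The anchoring should still hold the director near planar at each plate, so all the remaining distortion is squeezed into layers about that thick. A half-integer disclination cannot be removed by smooth reorientation. It has to annihilate, shrink away as a loop or leave the sample. The field could instead narrow it and push it against a plate, where it might stay pinned and transmit almost no light. Thirty seconds is ample for reorientation, but guarantees nothing about unpinning.

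At switch-off, those remnants would grow back into grid patches in their old positions, with the alignment layers entirely unchanged. Truly erased lines returning to imprinted tracks would look the same.

Do my controls separate these? The never-written cells show that the pattern and drive alone do not create a grid, but they had no lines to hide. Three cells establish repeatability, which both explanations predict. Patchiness could mean either partial imprinting or partial erasure.

I therefore need an erasure that no defect can survive, which means briefly heating above the clearing point. Melting could also weaken an imprint, so a failure to return would be inconclusive. Cooling can also create lines at places favoured by the photopattern, so never-written cells need the same cycle.

For now, I can conclude that the cell retains its writing history through this drive, but not that the alignment layers store it. I would claim surface memory only if lines return to their recorded positions after melting, while identically cycled, never-written cells show no such grid.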